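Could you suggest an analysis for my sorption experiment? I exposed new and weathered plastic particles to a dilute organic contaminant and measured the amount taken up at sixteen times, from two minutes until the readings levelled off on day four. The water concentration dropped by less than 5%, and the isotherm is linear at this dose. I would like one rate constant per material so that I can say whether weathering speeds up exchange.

Fit uptake to q = qe − (qe − q0)exp(−kt), estimating the plateau qe, intercept q0 and rate constant k. Leave out (0,0), even if your particles started clean.

Plastics often absorb a quick burst while internal diffusion layers form, and q0 accounts for it. An exponential forced through zero can look convincing yet inflate k up to about tenfold. Because the inflation differs between materials, your weathering effect could come out backwards. Keeping the origin restores much of that error.

Independent validation is limited, so run both fits and compare their early residuals.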